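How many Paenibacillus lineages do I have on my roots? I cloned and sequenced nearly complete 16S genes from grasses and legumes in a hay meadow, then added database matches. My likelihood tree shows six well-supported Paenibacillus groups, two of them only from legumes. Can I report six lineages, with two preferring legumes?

**Best answer:** You can't yet, because a single Paenibacillus genome can contain differing 16S copies, so one strain might occupy several groups.

Align your sequences with every copy from related complete genomes. If each genome's copies cluster together, no filtering is needed. Otherwise, locate recurring blocks that distinguish copies within strains, and use them to classify both your clones and the database matches. Drop ambiguous cases, tally exclusions per plant group, and realign each type on its own.

Next, run likelihood, parsimony, and Bayesian analyses, and report only groups present in all three. A legume group is more convincing if it spans several plants and sites.

For scale, roughly a third of Endozoicomonas sequences can lie outside the main type, and methods can still conflict on some two-thirds of splits after sorting. Those proportions may not transfer to your genus. Check by adding the genome copies to your original tree. If one strain lands in two of your six groups, their separation is no evidence of two organisms.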